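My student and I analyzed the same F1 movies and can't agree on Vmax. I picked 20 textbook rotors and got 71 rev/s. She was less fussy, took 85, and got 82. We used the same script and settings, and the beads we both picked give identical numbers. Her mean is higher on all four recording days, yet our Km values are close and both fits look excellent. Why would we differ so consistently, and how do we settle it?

The difference almost certainly comes from bead selection. Textbook circles can favor slow beads, and many real rotors look like blobs, so even her value may be low. If your 20 are among her 85, her other 65 average about 85 rev/s. Either population can give an excellent fit and a similar Km.

To settle it, track every bead and compute the two-sided power spectrum of x + iy. Noise contributes equally to forward power F and reverse power R, so select on sum(F − R)/sum(F + R), ignoring drift below 5% of the typical speed. Start at 0.15 and tighten until almost no beads pass without ATP. Drop duplexes, trim pauses, and take speed from the center of a Gaussian fitted to F − R. Angle tracking loses turns in noisy traces.

Check that both methods agree on clean beads, then compare spectral speeds between your picks and the other rotors, bootstrapping by bead within each day. If yours are slower, that confirms selection.

Extra drag on wide orbits is a plausible but unproven reason. Plot each bead's saturating speed against orbit radius, marking who picked it and whether it is a duplex. With drag, yours should sit at the wide, slow end of one shared trend, and your speeds should converge at low ATP, where binding limits the rate.

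Report Vmax with the probe size and its sensitivity to your thresholds. If you need the unloaded Vmax, use 40 nm gold, since both of your values may be limited by drag.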